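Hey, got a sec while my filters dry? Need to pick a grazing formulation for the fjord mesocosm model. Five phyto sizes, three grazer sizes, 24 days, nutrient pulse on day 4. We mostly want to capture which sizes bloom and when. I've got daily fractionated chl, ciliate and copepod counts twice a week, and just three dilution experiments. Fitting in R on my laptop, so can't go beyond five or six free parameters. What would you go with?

I'd use Holling type II with a shared saturation term across prey and fixed lognormal size preferences. Centre those near a predator to prey diameter ratio of 10 for ciliates and 20 for copepods, with a width around one natural log unit.

Fit five things: ciliate and copepod maximum ingestion, one shared half-saturation, and the phytoplankton growth scale and size exponent. If your counts cover all three grazer sizes, convert them to carbon and interpolate them as forcing, which removes grazer mortality and efficiency from the fit. Use the dilutions to check microzooplankton grazing.

If classes crash that persisted in the bags, type III adds a refuge without extra parameters, but a shared refuge can overprotect small cells. So also try feeding only on weighted prey above 0.012 V^0.27 mmol C/m³ (V is grazer volume in µm³). That scaling is tentative, so let your chl fractions decide. If only the smallest still overshoots, spend your sixth parameter on loss to uncounted nanoflagellates.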